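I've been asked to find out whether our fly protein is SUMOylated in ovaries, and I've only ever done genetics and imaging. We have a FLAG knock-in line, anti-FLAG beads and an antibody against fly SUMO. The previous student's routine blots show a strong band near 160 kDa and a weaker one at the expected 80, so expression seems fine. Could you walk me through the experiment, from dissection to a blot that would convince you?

I'd do a denaturing FLAG IP and blot for SUMO, but first identify that 160 kDa band. One SUMO adds only 15 to 20 kDa, so suspect a dimer or FLAG cross-reactivity. A dimer that survives SDS can hide SUMO even while FLAG blots well, so aim for monomer. Compare knock-in and untagged ovaries heated in 2x SDS sample buffer with fresh 100 mM DTT (95°C, five minutes). Collapse to 80 indicates a dimer, while a band in untagged flies is background. If it's specific but persists, try 15, 30 and 60 minutes (cooler and longer if it degrades), or 8 M urea at 37°C. Pick the mildest treatment that converts nearly all of it to 80.

Dissect about 50 ovary pairs from females yeasted for two days, in cold PBS with fresh 20 mM N-ethylmaleimide (NEM) to block SUMO proteases. Homogenize in 200 µl Tris-buffered saline with 1% SDS, NEM and protease inhibitors, boil five minutes and spin. Dilute the supernatant tenfold in the same buffer with 1% Triton replacing SDS, saving some as input.

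Rotate with 20 µl beads for three hours at 4°C and wash four times. Elute in hot sample buffer, remove the beads, then add DTT and denature as established above. Blot 90% for SUMO and 10% for FLAG.

I'd be convinced by a SUMO band near 100 kDa, or a ladder upward, in three preps and absent from untagged IPs, ideally weakening with Ubc9 (lwr) knockdown. If it's blank, check that any dimer dissociated and the input shows SUMO conjugates, then scale up, since often only a few percent is modified.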